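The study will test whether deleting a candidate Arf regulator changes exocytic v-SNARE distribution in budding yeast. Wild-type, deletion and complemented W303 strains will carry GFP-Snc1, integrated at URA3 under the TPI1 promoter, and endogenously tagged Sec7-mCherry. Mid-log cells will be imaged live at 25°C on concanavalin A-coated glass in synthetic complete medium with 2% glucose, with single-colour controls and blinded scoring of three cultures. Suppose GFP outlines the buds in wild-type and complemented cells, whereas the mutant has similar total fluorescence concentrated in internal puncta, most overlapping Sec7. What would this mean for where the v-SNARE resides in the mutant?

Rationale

Snc1 normally travels in secretory vesicles to the bud surface, is endocytosed, and returns through the Sec7-positive trans-Golgi network for reuse. An image reports where the protein spends most of that circuit, provided the fluorescence still represents the fusion. The main alternative destination is the vacuole, where Snc1 can be degraded and leave free GFP behind. That would produce a luminal glow or a loss of signal, however, whereas the mutant retains similar total fluorescence in puncta carrying a Golgi marker. Retention in the endoplasmic reticulum would likewise look different, with nuclear and cortical rings.

The identity of the puncta needs some thought, since recycling mutants are often described as trapping Snc1 in early endosomes. In budding yeast, the Sec7 compartment itself receives endocytosed material and performs much of the early endosome's role, so recycled Snc1 there is compatible with the assignment. Stalled secretory vesicles would tend to crowd the bud or neck and would largely lack Sec7. Chance coincidence is a poor explanation for overlap involving most discrete puncta, and the single-colour controls address bleed-through.

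Expression from the TPI1 promoter could in principle overload sorting, while mounting could disturb polarity. Yet the same integrated reporter reaches the bud surface at similar overall brightness in wild-type cells handled identically, and glucose is present to prevent starvation-induced redistribution. Restoration of the bud outline by complementation ties the difference to the deletion. Loss of an Arf regulator might also alter the size or maturation of Sec7 compartments, but that would help explain the accumulation without changing its location.

The result would mean, with good confidence, that the steady-state pool of GFP-Snc1 has shifted from the bud plasma membrane to predominantly Sec7-positive late Golgi or trans-Golgi network compartments. The protein may still visit the surface briefly, because slower exit and faster return can both give this distribution. The conclusion about residence holds in either case, and the design supports it as written.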